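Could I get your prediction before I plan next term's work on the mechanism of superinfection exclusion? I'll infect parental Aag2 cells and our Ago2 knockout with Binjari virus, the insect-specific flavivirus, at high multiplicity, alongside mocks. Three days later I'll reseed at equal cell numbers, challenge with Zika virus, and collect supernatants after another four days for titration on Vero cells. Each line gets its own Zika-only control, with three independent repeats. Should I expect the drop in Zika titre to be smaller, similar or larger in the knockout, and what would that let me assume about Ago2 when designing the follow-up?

The simple expectation is that if Ago2 mediates exclusion, removing it shrinks the drop. But Ago2 needs closely matching small RNAs, and Binjari and Zika are divergent enough that I expect little cross-targeting. Competition for replication sites or host factors seems more likely, which initially points towards a similar drop.

Differences in baseline Zika permissiveness are handled by each line's own control. Binjari doesn't replicate in Vero cells, so carryover shouldn't contribute to the titre, and reseeding equalises cell numbers at challenge.

However, comparing the two drops also requires that Zika meets an equivalent Binjari infection in both lines, and equal inoculum doesn't ensure that. Binjari generates perfectly matched small RNAs against itself, so Ago2 may hold it down in parental cells even after a high multiplicity infection. In the knockout it has three days to accumulate with less restraint, then four more alongside Zika. More Binjari should mean stronger interference. It could also slow or kill the knockout cells after reseeding, lowering Zika output further. Neither effect would appear in your Zika-only controls.

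My prediction is therefore a larger drop in the knockout. I hold that with moderate confidence, and am surer that exclusion will persist than that it will increase. To make the result interpretable, measure Binjari RNA per cell at challenge and harvest, and count viable cells at harvest.

If exclusion persists in healthy knockout cells, you can assume Ago2 isn't required for it in that setting. You couldn't assume that Ago2 contributes nothing in parental cells, since extra Binjari could mask a lost contribution, or that it directly opposes exclusion. I would design next term's work around comparing the lines at matched Binjari loads, treating Ago2 as a probable regulator of how much excluding virus is present.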